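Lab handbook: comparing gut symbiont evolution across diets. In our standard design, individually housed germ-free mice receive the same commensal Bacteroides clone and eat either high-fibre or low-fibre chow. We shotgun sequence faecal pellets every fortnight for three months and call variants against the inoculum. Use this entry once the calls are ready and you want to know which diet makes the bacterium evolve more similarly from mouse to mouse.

Most people first list every gene ever mutated per mouse and calculate Jaccard similarity, J = |A∩B| / |A∪B|. However, private mutations seen in just one pellet swell the union and can create a false diet effect. Neither frequency thresholds nor chance corrections reliably prevent this.

1. Drop inoculum, synonymous and low-frequency variants, then count sampling dates per mutation per mouse. Counting by gene would let unrelated blips pass as persistent.
2. **Keep two gene lists, one unfiltered and one from mutations present on two or more dates.** Their contrast reveals the dilution, whose size varies between experiments. Fixation is unnecessary.
3. Tally genes lost per mouse by diet, depth and batch, since uneven sequencing can imitate biology.
4. Calculate the diet difference in mean within-diet J for both lists. Shuffle mice between diets to test it, because pairs share animals.
5. Report both effects, using persistent lists for claims of lasting change. A vanishing gap, with more losses on the lower-scoring diet, implicates the blips.
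6. Rerun with abundant final-pellet newcomers restored, since they could not recur. Remember that recurrence alone does not prove selection.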